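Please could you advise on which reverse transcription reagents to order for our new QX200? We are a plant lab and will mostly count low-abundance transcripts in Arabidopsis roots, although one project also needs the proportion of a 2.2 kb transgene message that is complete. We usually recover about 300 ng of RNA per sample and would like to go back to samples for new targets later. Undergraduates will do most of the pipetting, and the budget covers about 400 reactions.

I would order a two-step system: iScript Advanced cDNA Synthesis Kit and ddPCR Supermix for Probes (No dUTP). One reverse transcription gives you stable cDNA for later targets, and undergraduates handle the RNA only once. A 100-reaction cDNA kit should be ample for 400 wells, but budget for probes, oils, cartridges and seals too.

1. Treat the RNA with DNase, convert about 200 ng in 20 µL, and keep the rest at −80°C.
2. Use 1 to 2 µL of cDNA per well, since more can impair cluster separation. Duplex targets, merge wells for the rarest, and dilute for abundant reference genes.
3. Freeze the cDNA in aliquots, and include no-RT and no-template controls.

The transgene needs different treatment, because this kit's random primers copy the two ends separately, making complete messages look broken. For that, use the One-Step RT-ddPCR Advanced Kit for Probes on the reserved RNA, with a FAM assay at one end and a HEX assay at the other. The RNA enters droplets before copying, so linkage, corrected for chance double positives, estimates the complete fraction. Both one-step and two-step can undercount complete messages, and performance varies between labs, so check yours against an in vitro transcript, assessed by electrophoresis and spiked into wild-type root RNA.

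If a second kit is too costly for a few samples, use SuperScript IV with one gene-specific primer just downstream of the 3′ amplicon and measure linkage with fewer than 20% of droplets positive. Alternatively, prime with oligo(dT) alone and compare 5′ with 3′ counts. Both need the same control, see only messages retaining the priming site or poly(A) tail, and score enzyme drop-off as truncation.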